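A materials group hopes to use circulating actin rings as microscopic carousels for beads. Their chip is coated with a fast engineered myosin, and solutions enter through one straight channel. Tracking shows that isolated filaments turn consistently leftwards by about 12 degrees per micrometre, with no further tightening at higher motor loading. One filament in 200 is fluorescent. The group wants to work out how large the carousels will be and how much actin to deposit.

A filament turning κ degrees/µm completes a circle after 360/κ µm. Dividing by π gives a diameter of 115/κ, here about 10 µm. Take that as a rough lower estimate of carousel size.

Shared rings also require encounters, which become more frequent as density rises. That reasoning alone would favour maximum loading. However, perfusion first aligns filaments into streams, and encounters can steer a departing filament back into line. Added actin thus seems to obstruct the escape that ring closure requires, long before the chip is covered. The useful density should therefore lie near the point where collective motion first appears, roughly 5–20 filaments/µm². The practical starting value is 15.

With density ρ and fluorescent fraction f, an area A contains N = ρAf visible filaments, so ρ = N/(Af). Adjust loading until a 2,000 µm² field shows about 150 after binding and washing without ATP. Then add ATP and allow about ten minutes.

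This argument does not fix an exact optimum, and the stabilisation mechanism is unproven. Vary the density around 15 for this motor, with beads present.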